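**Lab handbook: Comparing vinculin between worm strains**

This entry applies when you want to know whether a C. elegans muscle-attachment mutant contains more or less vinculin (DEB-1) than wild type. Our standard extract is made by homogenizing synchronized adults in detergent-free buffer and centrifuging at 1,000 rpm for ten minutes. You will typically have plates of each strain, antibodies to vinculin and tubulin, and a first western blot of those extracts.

1. Boil about 100 adults in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth uncleared. Base abundance claims on this lane, because our standard spin can remove enough protein, unequally between strains, to imitate a twofold loss. Tubulin normalization cannot correct that.
2. Homogenize matched worms to the same extent, since unbroken tissue sediments. Set aside input for checking recovery.
3. Spin immediately and write down the g-force, because rotors differ.
4. Keep the pellet and suspend it in a volume equal to its supernatant's. Boil both in sample buffer and load identical volumes, so that the bands reflect the real split.
5. Verify that pellet (P) and supernatant (S) signals sum to about the input, which exposes handling losses. Compute p = P/(P + S).
6. Read p and the total together. Raised p without a reduced total signifies redistribution, which needs imaging to locate.
7. Repeat independently for every mutant, because related strains can differ. Use standard extracts alone only where p is negligible or equal.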